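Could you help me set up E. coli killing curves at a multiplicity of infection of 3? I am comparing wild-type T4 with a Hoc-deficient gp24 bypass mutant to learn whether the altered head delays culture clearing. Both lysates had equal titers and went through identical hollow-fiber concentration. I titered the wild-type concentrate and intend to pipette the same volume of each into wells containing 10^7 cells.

Equal titers before filtration do not ensure equal titers afterward. T4 without gp24 and Hoc can lose infectivity in hollow fiber, so underdosing could masquerade as slow killing. The extent is poorly established, so titer both concentrates and calculate recovery as titer × volume afterward over titer × volume beforehand. For the curves, preferably prepare both strains afresh by gravity size exclusion, taking the void peak, since damaged particles might also affect cells. Retiter and add 3 × 10^7 PFU per well. Resume pumping the mutant only after pilots confirm adequate recovery.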